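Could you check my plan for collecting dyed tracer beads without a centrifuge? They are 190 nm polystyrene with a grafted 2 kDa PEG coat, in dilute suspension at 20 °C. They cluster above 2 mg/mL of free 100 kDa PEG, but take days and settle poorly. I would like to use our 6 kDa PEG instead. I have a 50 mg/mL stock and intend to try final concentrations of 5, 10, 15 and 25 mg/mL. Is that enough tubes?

All four tubes will probably stay dispersed. On beads like yours, short PEG needs roughly 40–50 times the mass concentration of 100 kDa PEG to cause depletion flocculation, so expect onset near 80–100 mg/mL. Apply no further molecular-weight conversion.

Hard-sphere and overlap scaling both suggest a much smaller increase. One untested explanation is that small coils enter the grafted coat, whose soft repulsion also masks their short-ranged attraction.

Make a new stock at 300 mg/mL, since even 200 mg/mL would barely reach onset after mixing 1:1. Combine equal volumes of beads and suitably diluted stock to give 0, 40, 60, 80, 100, 125 and 150 mg/mL. Keep the final bead concentration at your working value and stay near 20 °C.

Look for rapid separation and sediment. Refine around the first positive tube, or go higher if none responds. Then dilute below onset to confirm that your tracers redisperse.

The factor rests on thin evidence from one particle type, so let this series decide your final dose.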